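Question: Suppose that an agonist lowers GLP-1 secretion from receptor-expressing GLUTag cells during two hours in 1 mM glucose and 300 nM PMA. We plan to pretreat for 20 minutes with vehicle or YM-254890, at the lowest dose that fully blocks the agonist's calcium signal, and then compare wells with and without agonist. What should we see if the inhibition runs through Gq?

Best answer: Incomplete blockade is the usual concern, but choosing the dose by the calcium signal covers that.

A test built on one inhibitor can also go astray when the drug hits a second contributor to the measurement, as when uptake inhibitors reduce the attachment of DNA particles to cells as well as their entry. That would require a stimulus response sensitive to YM. Forskolin/IBMX gives one in GLUTag cells, where the resulting drop can mask rescue.

You are stimulating with PMA, and YM doesn't detectably lower the secretion it evokes. Run the experiment as written. Expect similar secretion in the two groups without agonist, and a smaller percentage inhibition by agonist in the YM group.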